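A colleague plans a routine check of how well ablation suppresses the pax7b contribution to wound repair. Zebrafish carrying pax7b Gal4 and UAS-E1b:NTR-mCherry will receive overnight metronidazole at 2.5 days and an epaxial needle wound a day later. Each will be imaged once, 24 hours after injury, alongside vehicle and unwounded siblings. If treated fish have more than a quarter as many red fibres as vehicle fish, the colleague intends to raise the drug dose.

This plan could reject a dose that works well. Experience at the bench shows that fibres go red rapidly but temporarily when ablated larvae are wounded. Including them makes ablation seem less effective, and neither proposed control displays the effect. Its size and duration are unknown, so 24 hours cannot be assumed safe.

The single image should become a series of 3D stacks of the same somites at matched settings: before the needle, about two hours after, and at one and two days. The first identifies superficial fibres that were red all along. Only fibres gaining durable label after the opening few hours should count, with vehicle siblings defining normal timing. Fading fibres need a separate tally, and totals should appear with and without them, since the exclusion's effect on accuracy is unknown.

Killing is better judged from intact red mononucleate precursors relative to vehicle, omitting fast-moving phagocytes carrying debris. A few survivors are expected.

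I recommend keeping the present dose until those cell counts and the two-day count of new, lasting fibres are available.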